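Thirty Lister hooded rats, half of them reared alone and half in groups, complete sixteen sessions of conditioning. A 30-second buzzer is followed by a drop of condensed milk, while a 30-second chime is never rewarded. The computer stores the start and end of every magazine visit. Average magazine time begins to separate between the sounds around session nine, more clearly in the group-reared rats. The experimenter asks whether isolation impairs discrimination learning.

**1. What should be scored, and why is time insufficient?**

A rat that makes several fleeting visits during the buzzer and one longer visit during the chime may have equal totals despite distinguishing them. Another may differ only in how soon it arrives. These styles vary under identical training and can change as it proceeds, so no single measure suits every animal.

Score each trial for entries, percentage time and reversed latency, which here is 30 seconds minus first-entry latency. Enter three zeros when there is no magazine activity. Fix a rule for rats already inside at onset, such as awarding the full 30 seconds for reversed latency.

**2. How are the measures combined and tested?**

The essential point is to work within each rat. Make a three-column matrix with one row per trial, including both sounds across sessions. Because separation emerges late, early variance may dominate, so consider a later window shared by all animals.

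Convert each column using z = (value − column mean) ÷ column standard deviation. Doing this separately by sound or session would remove the differences of interest. Run principal component analysis on each matrix without sound labels, and use the first component's loadings, a, b and c, to calculate:

PC1 = a × z(entries) + b × z(time) + c × z(reversed latency).

Flip the sign if necessary so that larger scores mean stronger approach. Average by rat, sound and session, then test rearing × sound and rearing × sound × session in a mixed ANOVA. Analyze and report each raw measure as well.

**3. What would justify concluding that isolation impairs discrimination?**

A disadvantage that persists in PC1 is better evidence than one found in time alone, which may reflect style. First examine individual loadings and curves to verify that PC1 tracks each rat's clearest measure and is not merely following session drift. Label a rat a nonlearner only when no measure shows discrimination, and compare overall responding in raw units. The conclusion should remain cautious, because individual weights make scores imperfectly comparable and false-positive rates have not been established.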